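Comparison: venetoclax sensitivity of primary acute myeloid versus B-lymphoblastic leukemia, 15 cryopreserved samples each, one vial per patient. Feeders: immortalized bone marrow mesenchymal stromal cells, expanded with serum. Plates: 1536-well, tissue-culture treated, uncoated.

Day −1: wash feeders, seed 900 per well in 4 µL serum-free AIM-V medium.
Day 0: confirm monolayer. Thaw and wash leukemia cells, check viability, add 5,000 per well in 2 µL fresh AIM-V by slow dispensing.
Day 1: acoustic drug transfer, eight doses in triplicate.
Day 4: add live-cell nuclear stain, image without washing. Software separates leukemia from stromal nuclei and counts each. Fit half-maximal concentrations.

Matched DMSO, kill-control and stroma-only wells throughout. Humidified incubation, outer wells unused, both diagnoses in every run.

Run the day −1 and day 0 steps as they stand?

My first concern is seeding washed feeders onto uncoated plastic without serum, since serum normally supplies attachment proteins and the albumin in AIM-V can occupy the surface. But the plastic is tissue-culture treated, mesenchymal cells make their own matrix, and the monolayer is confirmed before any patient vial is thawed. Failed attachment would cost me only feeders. Once I thaw a vial, however, I am relying on those feeders staying attached in the company of 5,000 leukemia cells, and nothing in my plan tests that beforehand. Gentle dispensing deals with shear, but the blasts also bind to stroma and alter its surroundings. A layer that rolled up with them would defeat nuclear segmentation and lose me that patient, even with flawless stroma-only controls.

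First principles cannot settle whether the blasts really do this, so here I depend on what has been found experimentally. In fresh serum-free medium they do so intermittently, and even aliquots from one patient can differ, which makes a clean pilot weak reassurance. Medium previously conditioned on stroma appears protective, though the evidence is modest and failures still occur.

I will use it for all 30 samples. When separate feeder dishes reach about 70% confluence, I will rinse them with PBS and leave them in serum-free AIM-V for three days, ending on day 0. The centrifuged, undiluted supernatant will carry the blasts, at 2 µL per well on top of the 4 µL seeded as planned on day −1. I will examine the cocultures for bare patches and aggregates before drug transfer and again in the final images.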